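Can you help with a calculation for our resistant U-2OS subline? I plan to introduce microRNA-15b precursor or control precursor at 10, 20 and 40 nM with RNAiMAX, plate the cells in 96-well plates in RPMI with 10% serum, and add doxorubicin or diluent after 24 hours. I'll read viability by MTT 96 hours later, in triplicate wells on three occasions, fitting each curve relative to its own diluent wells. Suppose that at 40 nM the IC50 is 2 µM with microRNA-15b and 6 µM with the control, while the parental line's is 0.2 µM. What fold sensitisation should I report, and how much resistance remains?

Report 3-fold sensitisation at 40 nM, with 10-fold resistance remaining relative to the parental line.

Sensitisation is the control precursor IC50 divided by the microRNA-15b IC50, which is 6 µM divided by 2 µM. The control-transfected subline is 30-fold resistant (6 divided by 0.2), and microRNA-15b brings that down to 10-fold (2 divided by 0.2).

Lipid delivery of a synthetic RNA can stress cells, so it is reasonable to ask whether transfection itself shifts the doxorubicin response. To explain your result, though, it would have to act differently in the two arms. Both receive 40 nM precursor with the same RNAiMAX treatment and timing, so a general delivery effect is already included in the 6 µM control value. Fitting each curve to its own diluent wells also accounts for any baseline loss of MTT signal from transfection. The 3-fold shift can therefore be attributed to the microRNA-15b precursor.

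For the write-up, average the triplicate wells, fit the IC50s and calculate the ratio separately for each occasion. Then give the geometric mean of the three ratios with its confidence interval. Treat the 10 and 20 nM results the same way, each against its matching control concentration.

You could write: "At 40 nM, microRNA-15b lowered the doxorubicin IC50 from 6 to 2 µM, a 3-fold sensitisation that partially reversed resistance, from 30-fold to 10-fold relative to parental U-2OS cells."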